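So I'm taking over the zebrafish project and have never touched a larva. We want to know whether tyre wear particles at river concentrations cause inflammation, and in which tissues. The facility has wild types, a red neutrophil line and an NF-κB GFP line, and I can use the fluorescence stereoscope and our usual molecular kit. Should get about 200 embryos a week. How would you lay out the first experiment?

I'd cross the two reporter lines and run one dose response, so each larva shows both where neutrophils gather and where NF-κB activity is detectable. Spend the first week practising handling and imaging, with a tail fin cut as your positive control.

Use five groups: clean E3 medium, particles at your river concentration, ten and a hundred times that, and particle-free leachate matched to the top dose to test for dissolved chemicals. Sort double positives at 2 days post fertilisation, then expose from day 3, when the mouth opens, at 28.5°C, one larva per well, renewing daily. Aim for ten per group plus a few fin cuts, since heterozygous parents give only a quarter double positives. Repeat over three weekly clutches.

Image at 6 and 24 hours, and again just before 120 hours of age, when licensing commonly begins. Anaesthetise in about 160 mg/L buffered tricaine, lay larvae on their sides and keep exposure settings fixed. Score neutrophils and GFP blind in gut, gill region and skin, recording deaths and oedema too. The reporter has normal background in the gut and neuromasts, so compare tissue by tissue, and check exposed wild types for autofluorescence.

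Then run qPCR for il1b, cxcl8a and mmp9 on controls, the river dose and any other informative dose, using pools of 15 to 20 wild types. Do this even if GFP is unchanged, since a reporter can miss mild inflammation despite a bright positive control, though yours may be sensitive enough. If transcripts or neutrophils rise without GFP, locate the response by qPCR on dissected tissues or sorted cells.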